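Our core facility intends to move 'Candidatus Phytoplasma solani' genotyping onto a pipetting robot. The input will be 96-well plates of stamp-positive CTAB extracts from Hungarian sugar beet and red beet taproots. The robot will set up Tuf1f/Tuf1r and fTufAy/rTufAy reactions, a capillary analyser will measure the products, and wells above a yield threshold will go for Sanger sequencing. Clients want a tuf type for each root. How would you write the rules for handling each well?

Most people would begin with a simple pass or fail rule, sending strong wells to sequencing and rejecting the rest as poor DNA. With Pannonian beet taproots, that throws away many usable samples. This nested PCR yields little or nothing from nearly half of infected sugar beets and can miss a whole batch of infected red beets, although most of those extracts amplify for vmp1. Your exact rates may differ, but a more automated readout cannot supply a missing amplicon.

Program a rerun branch, and stock its primers before the first plate arrives.

1. Run the planned PCR with positive and no-template wells. Pass samples with a clear product of the expected size.
2. Send every low or empty sample well to a rerun list. If the controls are sound, treat an entirely blank set of red beets the same way.
3. Have the robot pick the original extracts into a new plate for fusAF1/tufBR1, then transfer that product into fusAF2/tufBR1. Expect this to retrieve around nine in ten failed sugar beets. It works on red beets as well. Set the analyser's size window for this product using the positive control, and log recovery by plate.
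4. Sequence the products from both branches. Trim fusAF2/tufBR1 reads to the fTufAy/rTufAy region, and align them with tuf-a, tuf-b1, tuf-b2 and tuf-d references.
5. For clients who want restriction typing, make separate HpaII and TaiI digests and run them on 8% polyacrylamide with tuf-a, tuf-b and tuf-d controls. Splitting tuf-b1 from tuf-b2 still takes sequencing.
6. Report double failures, normally a few percent of sugar beets, as partial genotypes. Flag any new stamp sequence without a second locus for reconfirmation.

Using the semi-nested system alone might look simpler to automate, but its performance in that role is unproven. Build the workflow with both branches, and allow no well to be labelled untypeable until it has been through the second.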